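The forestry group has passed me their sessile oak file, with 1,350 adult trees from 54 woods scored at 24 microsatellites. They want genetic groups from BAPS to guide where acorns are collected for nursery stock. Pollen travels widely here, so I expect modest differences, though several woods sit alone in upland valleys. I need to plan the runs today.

My instinct is to allow 15 clusters and accept whatever repeats. But that maximum also limits how finely BAPS divides the trees at the outset. A slightly distinct valley could be swallowed at the start of every run, so I need a score to judge the runs against.

I'll first cluster the woods as units, ten times with a maximum of 30, and save the best log marginal likelihood. That arrangement is also available to a tree-by-tree search. With the same trees, loci and model, a lower tree-level score means the search fell short.

Then I'll replicate tree-level runs at maxima of 100, 300, 500 and 800, stopping once the best score has reached the saved value and levelled off. Those settings are only lightly tested, so levelling off beneath it means going higher. If possible, I'll also initialize from the wood-level solution.

The nursery gets the top-scoring grouping, with settings and scores, after I've compared memberships and checked small clusters for close kin.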